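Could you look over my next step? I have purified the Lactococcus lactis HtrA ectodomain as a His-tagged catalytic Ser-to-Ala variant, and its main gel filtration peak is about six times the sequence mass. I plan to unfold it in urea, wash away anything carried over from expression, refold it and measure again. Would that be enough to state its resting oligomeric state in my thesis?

No, because washing removes ligands but leaves the mutation, which can itself make a monomeric HtrA purify as a hexamer. That is documented for just one enzyme, so test yours. Restore the serine in the same construct and purify it natively, since inactivation may be unnecessary. Verify full length by SDS-PAGE and activity against β-casein, then size both proteins at matched concentrations without substrate. Base your thesis claim on the wild type, even if it is monomeric, as Gram-positive ectodomains need not be trimers. Call the hexamer mutant-associated if the wild type lacks it.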